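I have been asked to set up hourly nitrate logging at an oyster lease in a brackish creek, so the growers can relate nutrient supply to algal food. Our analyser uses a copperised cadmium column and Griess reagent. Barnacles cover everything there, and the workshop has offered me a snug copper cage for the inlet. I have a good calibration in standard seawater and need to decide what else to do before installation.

Whatever dissolves from that cage will enter my assay. Thiols and chloride in creek water apparently hold leached copper as Cu(I), which is thought to destroy the diazonium intermediate before it becomes dye. The mechanism is inferred, but I could lose a fifth to nine tenths of my signal.

My calibration cannot reassure me, because clean seawater lacks those thiols. Neither can the copper on the column, which should stay metallic while the cadmium corrodes first.

I will therefore ask for a plastic cage and holder, fit a 0.45 µm polyethersulfone filter, and change it regularly.

If the growers still want copper, I need fresh creek water from low, middle and high tide. I will draw replicate portions through the copper assembly and an all-plastic one, allowing the same hour of standing as in service. Percentage bias is 100 × (copper/plastic − 1), and a deficit beyond replicate scatter rules the cage out. Once we are logging, I will check against simultaneous bottles filled away from the inlet.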